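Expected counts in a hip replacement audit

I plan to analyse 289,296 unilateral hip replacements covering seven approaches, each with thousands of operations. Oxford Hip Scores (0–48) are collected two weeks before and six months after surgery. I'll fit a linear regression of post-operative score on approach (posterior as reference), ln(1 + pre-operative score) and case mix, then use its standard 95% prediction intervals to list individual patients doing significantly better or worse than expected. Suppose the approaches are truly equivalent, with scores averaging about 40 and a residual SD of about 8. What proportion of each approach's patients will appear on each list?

A standard 95% prediction interval leaves 2.5% of patients in each tail when residuals are roughly normal with constant variance. With 289,296 operations, uncertainty in the fitted mean is negligible, so each interval is the predicted score plus or minus 1.96 × 8, or about 15.7 points.

Scores averaging 40 on a scale ending at 48 must bunch near the top, with a long tail downwards. This might seem to threaten the standard errors and tests comparing approaches. However, those concern averages over thousands of operations, whose sampling distributions will be close to normal despite the skew. With equivalent approaches and similar residual spread, those comparisons remain sound.

Individual prediction intervals get no such protection, because they depend on the shape of the residual distribution itself. For a typical patient, the interval runs from about 24 to 56, so even a perfect 48 cannot qualify as better than expected. Qualification becomes possible only when the predicted score is below about 32.3, and even then requires a near-perfect result. Few patients will have predictions that low. Meanwhile, the lower limit is readily crossed, because much of the variance comes from the minority with poor outcomes. Taking the logarithm of the pre-operative score does not remove this asymmetry in the outcome.

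Each approach should therefore have almost nobody on the better list, probably well under 0.1%, and roughly 5% on the worse list, perhaps 4–7% depending on the actual tail. These proportions will be similar across approaches, apart from case-mix differences, and the imbalance will not indicate poor care. For individual flagging, conditional percentiles from quantile or ordinal regression are more suitable. They can calibrate the worse list to about 2.5%, but wherever more than 2.5% of comparable patients score 48, the scale cannot single out the best 2.5%.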